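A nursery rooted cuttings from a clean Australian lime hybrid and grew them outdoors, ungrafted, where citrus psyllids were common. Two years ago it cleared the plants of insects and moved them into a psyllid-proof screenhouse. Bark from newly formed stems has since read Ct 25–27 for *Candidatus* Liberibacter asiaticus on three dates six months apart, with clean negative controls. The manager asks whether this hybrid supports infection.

A hasty verdict could mistake bacteria delivered to a stem for bacteria that multiplied in the plant, so begin with where the DNA comes from.

Over any interval, the change in bacterial DNA equals import plus multiplication minus loss. qPCR measures the amount present, living or dead, and cannot separate these terms.

For a scion on an infected rootstock, import can probably sustain a strong signal alone, even at the tip. Stem Ct then cannot establish susceptibility, and the verdict must come from leaves, forced regrowth and transmission tests.

These cuttings, however, have no graft and have had no psyllid contact for two years. Import is zero. Without multiplication, leftover DNA would decay or be diluted by growth, with each tenfold fall adding about 3.3 cycles. A steady, strong signal in successive new stems therefore requires multiplication within the hybrid.

The ordinary reading applies. Check the controls, compare each Ct with a starting positive cutoff of 34, and require agreement across dates. These results meet all three conditions, so report that the hybrid supports persistent infection.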